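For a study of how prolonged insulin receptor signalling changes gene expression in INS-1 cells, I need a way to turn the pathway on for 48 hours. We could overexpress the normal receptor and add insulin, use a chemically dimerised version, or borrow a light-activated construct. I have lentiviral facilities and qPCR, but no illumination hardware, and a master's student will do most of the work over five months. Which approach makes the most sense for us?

I'd use the chemically dimerised receptor. INS-1 cells secrete insulin, so an overexpressed normal receptor would be partly active in your controls, and high added doses also engage IGF-1 receptors. Optogenetics is only worth the hardware if you need pulses.

- Make a lentiviral pool expressing modest levels of the membrane-anchored receptor cytoplasmic domain fused to FKBP F36V. Allow six to eight weeks.
- Titrate AP20187 from 0.1 to 100 nM, refresh daily, and check phospho-Akt and phospho-ERK at 15 minutes and 6, 24 and 48 hours.
- Include vehicle and dimeriser-treated kinase-dead controls, keeping glucose constant and passages matched.

Collect early RNA too, to distinguish prolonged effects from immediate ones. If the construct isn't working by week ten, use parental cells with 10 nM insulin, with and without the antagonist S961.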